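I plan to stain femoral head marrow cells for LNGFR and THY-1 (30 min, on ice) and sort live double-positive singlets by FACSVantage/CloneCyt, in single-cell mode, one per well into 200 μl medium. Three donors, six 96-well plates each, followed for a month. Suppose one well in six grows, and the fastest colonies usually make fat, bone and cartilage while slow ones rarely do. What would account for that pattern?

Deposition errors could in principle produce this pattern, since empty wells lower cloning efficiency and several founders could give a faster colony with mixed potentials. However, singlet gating and single-cell mode reject most aggregates and coincident events, and 200 μl of medium is an easy landing target. Of 1,728 wells, about 290 would grow. Doublets at roughly 1% would seed about 17 wells, only some of which would grow, too few to explain a general association. Occasional misses would lower the frequency slightly without linking speed to potency.

Handling could also injure some cells. Yet 30 minutes on ice limits antibody-induced signalling and internalisation, and bound antibody and viability dye are diluted as cells divide. Shear and solitary growth on plastic probably prevent some founders from starting, but brief stress is a poor explanation for differences that persist for a month.

The likeliest account is real heterogeneity within the LNGFR and THY-1 double-positive population. The markers strongly enrich for colony-forming stromal cells, with about one in six cloning under these conditions. Fast clones come from more primitive progenitors that retain both proliferative reserve and trilineage potential, whereas slow clones come from more committed or nearly senescent cells that have lost much of both.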